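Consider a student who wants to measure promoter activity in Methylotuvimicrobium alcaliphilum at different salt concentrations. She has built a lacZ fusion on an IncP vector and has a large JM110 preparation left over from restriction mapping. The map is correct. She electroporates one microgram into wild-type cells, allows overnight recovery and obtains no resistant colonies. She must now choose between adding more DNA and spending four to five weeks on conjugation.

Her best next move is to change the E. coli host. JM110 adds neither Dam nor Dcm methylation, and such DNA may fail entirely in this recipient. Adding more only supplies further unmarked molecules. She should prepare the fusion from TOP10 or DH10B, which add both marks. A Dam-only host such as BL21 is also unsuitable. Protection from recipient nucleases is a plausible explanation, but the evidence is limited, and pulsing both preparations side by side will test the advice.

A known replicating vector from the new host and a DNA-free sample should accompany the attempt. Only afterward should she vary washes, voltage and recovery, using about three replicates and confirming colonies by PCR. Efficiency equals colonies divided by the product of micrograms of DNA and fraction plated.

A separate obstacle may remain. The wild type's native plasmid appears to compete with IncP vectors, including those delivered by conjugation. Persistently low yields therefore justify trying a cured recipient, although its advantage for electroporation has not been established.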